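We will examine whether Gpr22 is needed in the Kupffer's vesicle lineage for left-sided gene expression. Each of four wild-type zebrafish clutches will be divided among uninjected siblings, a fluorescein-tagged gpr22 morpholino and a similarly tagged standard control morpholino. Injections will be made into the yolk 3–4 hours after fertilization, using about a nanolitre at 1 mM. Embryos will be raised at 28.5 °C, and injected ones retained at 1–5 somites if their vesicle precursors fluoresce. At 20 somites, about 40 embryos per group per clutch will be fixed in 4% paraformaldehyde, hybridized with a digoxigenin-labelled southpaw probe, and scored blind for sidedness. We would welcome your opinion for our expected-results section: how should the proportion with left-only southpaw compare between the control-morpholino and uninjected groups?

Could the injection itself disturb laterality? It would have to damage the vesicle precursors or the midline. By 3–4 hours, however, most blastomeres have closed their connections to the yolk, so the morpholino stays largely in the yolk and dorsal forerunner cells. A nanolitre is under roughly 1% of the yolk volume, and this dose of tagged standard control, about 9 ng, is ordinarily tolerated by that route. Splitting clutches also balances their background laterality defects.

Expect the control-morpholino and uninjected groups to have similarly high proportions of left-only southpaw, roughly 85–95%, with small differences attributable to sampling and occasional right-sided, bilateral or absent expression in both.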